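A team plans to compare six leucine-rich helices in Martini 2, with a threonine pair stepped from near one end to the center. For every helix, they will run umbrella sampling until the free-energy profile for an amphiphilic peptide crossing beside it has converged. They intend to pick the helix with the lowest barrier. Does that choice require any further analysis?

Umbrella sampling builds each profile from the peptide's own passage, so the barrier already includes the effects of both water entry and tail depletion. Misranking across depths arises when water stands in for that barrier, because central residues can ease passage without extra wetting. Laboratories differ on that finding, and anyone using the proxy should test it locally. Here, however, all six helices get a converged barrier, which is the very quantity a tail count would help to anticipate. The team can skip counting tails and choose the lowest barrier.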